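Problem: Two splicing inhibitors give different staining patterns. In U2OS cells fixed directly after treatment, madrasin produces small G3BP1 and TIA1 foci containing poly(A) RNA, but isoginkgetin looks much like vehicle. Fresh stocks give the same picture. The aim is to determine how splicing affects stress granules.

The usual response is to increase the dose and recount against vehicle, but granule-free controls cannot expose suppression, the real effect of splicing inhibition.

Instead, finish half of each group with arsenite (0.25 mM, 30 min) and compare positive-cell percentages. Isoginkgetin (100 μM, 4 h) can nearly abolish assembly, though conditions need checking in your cells.

Record madrasin foci as "stress-like granules". Unlike arsenite granules, they lack eIF3b, eIF4B and RPS6 and persist despite cycloheximide (100 μg/ml, 30 min) or prior ISRIB (5 μM, 3 h). Verify these differences side by side.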